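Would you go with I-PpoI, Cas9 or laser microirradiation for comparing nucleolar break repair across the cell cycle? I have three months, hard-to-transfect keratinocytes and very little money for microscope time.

I'd use I-PpoI, ideally as a tamoxifen-inducible ER fusion delivered by lentivirus. It cuts within the 28S rDNA, avoids transfection and lets you image fixed cells on an ordinary widefield microscope. A dox-controlled or destabilised version helps, because leaky cutting selects against expressing cells.

Allow a month to make and validate a pool, and freeze early vials. Start with 1 µM 4-hydroxytamoxifen for 1, 2, 4 and 6 hours, looking for γH2AX beside UBF-positive nucleolar caps. Pulse with 10 µM EdU for 20 minutes before induction, then use EdU and integrated DAPI to assign phases without synchronising. Include vehicle and catalytically dead controls, and keep cultures subconfluent to limit differentiation.

Compare resection at the earliest time when all phases show γH2AX and S/G2 cells have nucleolar RPA foci, perhaps 2 hours, though this varies with cells and delivery. Interpret later times separately, because G1 cells can start resecting rDNA too, possibly as recutting makes breaks persist, which can hide the difference.

The alternatives suit different situations:

- Cas9 is better if you need rDNA specificity, since I-PpoI also cuts a handful of other genomic sites. Nucleofected Cas9 protein with synthetic guides often works well in keratinocytes, and would be my first choice for short-lived primary cells.
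- I-PpoI mRNA is useful if lentivirus isn't available, as cells that resist plasmids often accept RNA.
- Laser microirradiation is best for recruitment over seconds, but produces mixed lesions and would eat your microscope budget.

If you haven't seen convincing caps by week five, switch to Cas9 while there's still time for three replicates.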